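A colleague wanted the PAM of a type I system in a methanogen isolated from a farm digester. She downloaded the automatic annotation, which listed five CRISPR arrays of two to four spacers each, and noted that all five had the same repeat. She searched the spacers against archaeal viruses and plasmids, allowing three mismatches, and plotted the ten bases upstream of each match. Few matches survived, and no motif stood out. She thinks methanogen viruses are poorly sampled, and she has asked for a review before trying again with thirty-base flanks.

Poor sampling is possible, but she should first compare her spacers with one another. Outer repeats are often degenerate, and with few intact copies an array finder may call the repeat too short. The leftover bases then appear in every spacer. All five arrays can share this error, so their agreement settles nothing.

An extra k bases add about 0.75k mismatches to a real target, so six would usually exceed her limit. At the 5′ end, they also put the PAM inside the supposed protospacer, where thirty-base flanks will still miss it. I recommend the following.

1. Retrieve the arrays with surrounding DNA, group them by repeat family, and orient them from transcription data or a characterized related repeat.

2. Stack the distinct spacers by their 5′ ends and then by their 3′ ends. Calculate the frequency of the commonest base in each column. Several consecutive, nearly invariant terminal columns suggest repeat sequence, and k is their number before conservation collapses. One conserved base does not justify trimming.

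3. Return that block to the adjoining repeat, extending the outermost repeat equally even if it diverges. Check that internal repeats agree with each other and with any characterized relative. If the ends already vary and the repeats are full length, change nothing.

4. Align the gaps between neighboring arrays to find overlooked degenerate repeats and their spacers.

5. Search again, excluding CRISPR arrays. Extend hits to full spacer length before counting mismatches, take ten bases from each side on the strand matching the spacer, remove redundant hits, and plot both flanks.

A credible motif has support from several independent spacers and directly adjoins the protospacer's 5′ end. Mismatches piled at one end suggest a remaining boundary error, and a 3′ motif suggests reversed orientation. How often annotations fail this way is unknown, but the stacks will show whether hers did. Any PAM remains provisional until an interference assay confirms it.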